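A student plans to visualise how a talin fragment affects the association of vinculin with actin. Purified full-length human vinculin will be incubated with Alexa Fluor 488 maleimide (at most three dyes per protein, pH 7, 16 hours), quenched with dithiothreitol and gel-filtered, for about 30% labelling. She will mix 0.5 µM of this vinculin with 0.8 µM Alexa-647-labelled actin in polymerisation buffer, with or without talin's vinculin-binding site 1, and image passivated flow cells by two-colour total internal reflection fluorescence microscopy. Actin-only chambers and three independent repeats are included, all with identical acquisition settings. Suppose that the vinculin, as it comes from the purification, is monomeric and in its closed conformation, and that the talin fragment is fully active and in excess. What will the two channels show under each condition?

Closed vinculin binds actin filaments very weakly because its head holds the actin-binding tail. Talin's binding site 1 binds the head and, together with filamentous actin, favours opening, after which the tail can bind filaments and dimerise to crosslink them. At 0.8 µM, actin is well above its critical concentration and will polymerise in every chamber.

The protein being imaged differs from the purified protein by its dye, and vinculin has cysteines in both head and tail. Any activation caused by labelling would not simply cancel between conditions, since it would raise the baseline and would affect precisely the molecules that are visible. To change the picture, however, modification would have to open a substantial share of them. Autoinhibition is strong and rests on several head-tail contacts, while maleimide at pH 7 favours exposed thiols. Despite the long incubation, 30% labelling means that most molecules carry no dye and most of the rest carry one. Widespread opening is therefore unlikely, and gel filtration removes aggregates. The chamber without talin would also reveal it, as decoration or bundling absent from actin alone.

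Identical acquisition settings also do not make bundles and single filaments equivalent, because a bundle concentrates any weak binding or channel leakage. Leakage from Alexa 647 into the 488 channel is minimal, though, and dividing background-subtracted vinculin intensity by actin intensity accounts for filament number. Neither effect could mimic strong recruitment.

Without the talin fragment, the 647 channel should show mostly single filaments resembling the actin-only control, while the 488 channel shows diffuse background with little or no filament decoration. With the fragment, the 647 channel should show filaments joining into brighter bundles as they grow and meet, and the 488 channel should show vinculin clearly colocalised along them. Actin-only chambers should be essentially dark at 488.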